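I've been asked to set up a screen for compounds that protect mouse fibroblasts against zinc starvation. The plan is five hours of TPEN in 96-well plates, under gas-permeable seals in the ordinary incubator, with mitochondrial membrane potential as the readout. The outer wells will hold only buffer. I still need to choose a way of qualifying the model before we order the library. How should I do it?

Edge evaporation is what everyone will ask about, but there will be no cells in those wells. What bothers me is that the condition is defined entirely by adding one drug. If that drug has a second action feeding the same readout, I'll measure both and name only one. Autophagy assays have this trouble: a prolonged lysosomal block can change fluorescent spot counts in mutants with no autophagy, possibly because other processes are upset.

My second action would be copper removal. Mitochondria need copper for respiration, so I could overrate the zinc component and end up selecting compounds that protect against copper loss. Whether five hours is enough to affect this readout needs testing.

Those seals admit oxygen, which lets TPEN take Cu(I) from even strong cellular ligands and keep it as Cu(II). A zinc rescue would look reassuring either way, since TPEN full of zinc can't collect copper.

So my first plate gets vehicle, TPEN, the cell-permeant Cu(I)-selective chelator PSP-2, and PSP-2 carrying equimolar Cu(I). I'll pilot 10 µM, check each for toxicity, and send parallel cultures for metal analysis. If PSP-2 reproduces the response and loading prevents it, I can't call this a zinc screen. If it lowers copper without that response, I'll seek confirmation by manipulating a zinc transporter.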